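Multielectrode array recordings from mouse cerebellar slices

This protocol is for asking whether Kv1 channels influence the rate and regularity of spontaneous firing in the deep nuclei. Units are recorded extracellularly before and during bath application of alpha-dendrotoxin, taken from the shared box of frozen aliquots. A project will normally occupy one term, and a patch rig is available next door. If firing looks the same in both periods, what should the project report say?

It is customary to pool many units and report no effect, but a large sample cannot reveal whether the channels were blocked. Frozen dendrotoxin appears to weaken over weeks in mouse cerebellar slice experiments, even when made up as directed, and an array depends on that stock just as a patch pipette does.

1. Log the date of dissolution with each recording, and book sessions to finish within about four weeks of it. A term's work will need several fresh preparations.

2. Hold any null from older or undated aliquots as inconclusive, because weak block understates what the channels do.

3. Check such aliquots on the patch rig, since the array cannot measure threshold voltage. Use large, putative principal neurons, whose threshold becomes about 4 mV more negative on average. The shift in putative GABAergic cells is only about 1.5 mV.

4. Block fast synaptic transmission and average at least 50 spikes before and during toxin, applied at 100 nM for about ten minutes. Use steady current to return the interspike voltage to baseline, because it can move either way and alters spike shape.

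5. Test stored and newly dissolved toxin on several cells each, interleaving slices and keeping concentration, exposure and perfusion the same. Use one lot if possible, since differences among lots, slices or cells can imitate ageing. Consistently smaller shifts indicate weakened stock.

6. If the stock is weaker or used up, first try repeating the key array recordings with fresh toxin.

Will this be certain to uncover an effect? No. You can count on weak stock biasing the result, and on extra units failing to cure that. The repeat is worth trying, but firing may truly be unaffected. When the toxin gives a full threshold response and the array data are tight enough to exclude a meaningful change, report the negative finding.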